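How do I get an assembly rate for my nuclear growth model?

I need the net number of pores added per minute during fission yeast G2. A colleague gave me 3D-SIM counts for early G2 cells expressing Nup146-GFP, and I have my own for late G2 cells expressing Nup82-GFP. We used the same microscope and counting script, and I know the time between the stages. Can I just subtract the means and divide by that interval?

Best answer: That quick subtraction would book any difference between the tags as pore assembly, making your rate too high or too low. Each nucleoporin can have its own counting baseline, however closely two match in brightness or location. Even a modest offset matters when you subtract two large numbers.

Collect both stages from Nup82-GFP cells in each of several independent experiments, treating early G2 as the internal control. Calculate R = mean late count / mean early count for each experiment. This fold increase is your most transferable model constraint.

For pores per minute, first divide the counts by the fraction your script recovers from simulated nuclei with comparable density, blur and noise. Recalculate R, then use:

Rate = corrected early count × (R − 1) / elapsed minutes.

Quote it as a Nup82-GFP estimate, because correcting for merged spots leaves tag differences in place. Those differences rest on little replication so far. Check yours by running both stages of the Nup146-GFP strain in parallel, comparing R, and trying each marker's rate in the model.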